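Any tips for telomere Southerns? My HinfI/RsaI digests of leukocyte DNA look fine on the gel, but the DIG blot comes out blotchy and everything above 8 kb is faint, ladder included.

A faint ladder above 8 kb points to poor transfer. Depurinate in 0.25 M HCl for about 10 minutes, until the bromophenol blue yellows, then denature and neutralise for 2 × 15 minutes each. Use a thin 0.7% gel and transfer overnight in 20× SSC onto positively charged nylon under a light weight. Restain the gel afterwards, and if large DNA remains, try downward transfer.

Dark blotches usually mean membrane drying or antibody aggregates. Keep the membrane wet from prehybridisation onwards, use plenty of fully dissolved block, and spin the anti-DIG for five minutes at full speed before pipetting from the top. Spread the substrate evenly between plastic sheets.

Blank patches suggest bubbles, so roll each layer with a pipette as you build the stack.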